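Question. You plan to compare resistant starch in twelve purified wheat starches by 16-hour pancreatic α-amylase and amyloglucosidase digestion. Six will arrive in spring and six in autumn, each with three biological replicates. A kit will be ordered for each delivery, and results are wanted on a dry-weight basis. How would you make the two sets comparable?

Model answer. The comparison spans two reagent purchases, and products with matching labels can differ in unspecified ways that masquerade as sample differences. For unknown reasons, one bacterial isolate can test oxidase-positive with one manufacturer's product and negative with another's.

Such an error needs a sample that is sensitive to the difference. Wheat wholemeal is one: a new α-amylase lot can double its reading and alter ratios between flours while controls hold steady, possibly because something in the flour hinders certain lots.

These samples, however, have had the flour matrix removed. Purified wheat starch reads essentially alike across lots, although the evidence is limited. I would therefore assay each delivery normally with the kit controls, correct for moisture, and compare all twelve means directly.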